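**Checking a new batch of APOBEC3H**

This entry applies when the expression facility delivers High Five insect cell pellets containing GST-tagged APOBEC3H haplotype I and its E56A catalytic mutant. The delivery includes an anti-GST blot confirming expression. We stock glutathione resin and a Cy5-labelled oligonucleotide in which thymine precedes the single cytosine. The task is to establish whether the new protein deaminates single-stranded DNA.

1. **Capture the protein and leave it on the resin.** Elution can abolish this fusion's detectable activity, so never reject a batch for an inactive eluate.
2. **Assay in the same session.** Bound enzyme deteriorates even at 4°C.
3. Remove lysate with cold PBS containing 250 mM NaCl and 1% Triton X-100, then repeat without Triton to clear the detergent.
4. Exchange into reaction buffer (100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂, 5 mM DTT), making a 50% slurry.
5. Pipette 18 µL with a wide-bore tip and add 2 µL of 1 µM oligonucleotide. Agitate for two hours at 37°C to prevent settling.
6. Expose the supernatant to uracil DNA glycosylase and then alkali to break deaminated strands, and run a denaturing gel.
7. Accept product only if E56A and minus-glycosylase lanes lack it, since contaminants can also cut DNA. For faint bands, try more or fresher beads.

The elution warning rests on an unquantified observation with one construct. To verify it, test bound and released protein from one delivery at equal amounts.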